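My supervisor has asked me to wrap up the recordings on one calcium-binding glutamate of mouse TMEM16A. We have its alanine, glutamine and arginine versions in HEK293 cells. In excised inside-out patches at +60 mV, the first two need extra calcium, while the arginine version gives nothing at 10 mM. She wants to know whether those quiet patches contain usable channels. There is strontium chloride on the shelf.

Strontium is tempting because its wildtype EC50 is about 8 µM, whereas cadmium's is about 1 mM. But wildtype rankings won't tell me what opens this mutant. Strontium suffers from the same lost oxygen ligands as calcium. Cadmium usually keeps working at millimolar levels, even with arginine in the site and no cysteine added, so it is my better control.

I'll make chelator-free 10 mM CdCl₂ in 140 mM NaCl with 10 mM HEPES, pH 7.2. First I'll try 10 µM through 10 mM on wildtype and the arginine mutant, fitting I = Imax/[1 + (EC50/c)^h] for concentration c and Hill coefficient h. Without saturation, my EC50 is just a lower limit.

After that, each recording gets calcium first and cadmium last, with washout and untransfected patches as checks. If only cadmium draws current, I can report surface channels that open but have defective calcium activation. I can't call that current maximal or the site intact. If nothing responds, I still don't know, particularly after rundown.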